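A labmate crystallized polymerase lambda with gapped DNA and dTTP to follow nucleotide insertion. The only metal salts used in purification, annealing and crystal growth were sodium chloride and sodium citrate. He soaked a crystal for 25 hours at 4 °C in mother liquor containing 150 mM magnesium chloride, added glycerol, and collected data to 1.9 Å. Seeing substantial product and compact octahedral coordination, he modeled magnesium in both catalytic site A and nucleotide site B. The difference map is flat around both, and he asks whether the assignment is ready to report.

His assignment is reasonable, and ordinary validation is enough. Site A needs extra suspicion when a crystal has grown in concentrated calcium, which can remain the majority ion there after a day in magnesium, despite product formation and full exchange at site B. This crystal was prepared entirely in sodium salts. It had no calcium to retain, so there is no reason to model any.

The usual checks run as follows.

First, he should list the candidates from the crystal's history. Site A could hold magnesium or sodium, or be empty. A clear peak with a complete coordination shell rules out an empty site.

Second, he should refine the metal occupancy, allowing no more than one and keeping its B-factor near those of the coordinating atoms. Site B and the reactant and product fractions should be refined separately. A second run from different starting values will show whether the answer is stable.

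Third, he should measure the metal-oxygen distances under loose restraints. This matters most here, because sodium and magnesium ions each have 10 electrons and give almost the same density. Distances near 2.1 Å support magnesium, distances of 2.3-2.5 Å would point to sodium in this crystal, and intermediate values would suggest that the two share the site. Tight restraints could impose the short bonds he expects, which is why they need loosening.

Fourth, he should inspect the final difference map and B-factors. A flat map, with a metal B-factor that stays comparable to its ligands when released, means that a light ion accounts for the scattering. An additional long-wavelength dataset is unnecessary for this assignment.

Provided that the compact geometry survives the looser restraints, he should report magnesium at both sites, give the occupancies as approximate, and proceed with deposition.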